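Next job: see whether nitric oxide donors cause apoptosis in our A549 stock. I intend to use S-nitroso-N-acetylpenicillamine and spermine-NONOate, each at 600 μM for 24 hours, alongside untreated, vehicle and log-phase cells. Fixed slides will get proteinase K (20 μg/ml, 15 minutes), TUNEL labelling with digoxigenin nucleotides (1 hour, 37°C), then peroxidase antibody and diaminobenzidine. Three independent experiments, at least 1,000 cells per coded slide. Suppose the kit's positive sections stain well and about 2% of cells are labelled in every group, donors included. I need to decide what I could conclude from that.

The positive sections show that the labelling and detection chemistry worked, and 2% is a believable baseline for healthy A549 cells. At 1,000 cells per slide, that is about 20 labelled cells, so a rise to even 5 or 6% should stand out across three experiments.

DNA fragmentation comes late in apoptosis, so could 24 hours be too early? Spermine-NONOate releases most of its nitric oxide within a few hours, and SNAP delivers much of its dose well within the day. Once caspases are active, fragmentation follows within hours, and cells enter apoptosis asynchronously. To hide a substantial response already under way, nearly every affected cell would have to be in that short unlabelled interval at fixation, with both donors and in all three experiments. That is unlikely, and 24 hours is a reasonable point to score.

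I could conclude that **neither donor at 600 μM detectably increased apoptosis in our A549 stock by 24 hours**, as measured by TUNEL. The 2% is the cultures' background level.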